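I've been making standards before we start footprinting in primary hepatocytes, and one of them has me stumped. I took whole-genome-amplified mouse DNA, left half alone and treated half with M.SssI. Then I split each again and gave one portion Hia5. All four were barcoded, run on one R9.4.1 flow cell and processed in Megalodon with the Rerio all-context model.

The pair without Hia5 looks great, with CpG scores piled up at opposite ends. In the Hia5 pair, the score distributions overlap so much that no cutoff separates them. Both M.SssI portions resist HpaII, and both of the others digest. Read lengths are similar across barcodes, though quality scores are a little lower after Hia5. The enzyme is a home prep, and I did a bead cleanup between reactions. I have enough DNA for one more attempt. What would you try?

I'd hold on to the DNA, because the caller is the likeliest problem. Dense 6mA distorts the current at neighbouring CpGs, which Megalodon's all-context model handles poorly, and your digests suggest the CpG chemistry worked.

Run the same fast5s through Nanopolish or nanoHiMe, whose hidden Markov models tolerate 6mA much better. The Hia5 pair should separate nearly as well as the other. If so, use that caller for CpGs and call 6mA separately in roughly 50 bp windows.

If overlap persists, regroup calls by distance to the nearest reference adenine on that strand. Separation beyond about five to ten bases confirms interference. You can then mask affected CpGs or train a Remora model on your four standards, holding out some chromosomes for testing.

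Naked DNA is a worst case, so if you need the last attempt, titrate Hia5 across the labelling density you expect in nuclei, keeping both untreated controls. R10.4.1 with Dorado is another option, but check separation again. If that still fails, measure CpG methylation in an aliquot without Hia5.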